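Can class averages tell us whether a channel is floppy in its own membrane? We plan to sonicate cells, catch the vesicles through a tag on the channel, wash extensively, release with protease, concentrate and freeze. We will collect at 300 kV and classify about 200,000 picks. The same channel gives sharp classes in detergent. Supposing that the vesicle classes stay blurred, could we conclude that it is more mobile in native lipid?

Best answer: You would be reading a loss of detail as a property of the molecule, in a sample that also differs in what surrounds the molecule. Averaging depends on alignment, and alignment fails as background rises. A rigid object in noisy images can then look just like a moving one.

Your eluate probably carries cell proteins, protease and small fragments into the ice. They needn't be recognisable to matter. The error would be towards too much apparent motion, and you might report flexibility that isn't there. The bilayer makes alignment harder too, so blur alone would not establish your claim.

Affinity capture and extensive washing don't guarantee that cell-derived vesicles will image well. Size exclusion can greatly improve their contrast and distribution, probably by removing smaller material, even though the vesicles themselves travel as one peak.

Save a little eluate, concentrate the rest to 0.5 ml, and give it 2 minutes at 10,000g. Run it over a Superose 6 Increase 10/300 in elution buffer, concentrate the void peak (usually 8.5–9 ml) to about 30 µl, and freeze promptly. Freeze the saved portion at matched vesicle concentration, and compare classes from ice of similar thickness. If they sharpen after the column, the preparation was contributing to the blur. Test for mobility only with the void-peak data.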